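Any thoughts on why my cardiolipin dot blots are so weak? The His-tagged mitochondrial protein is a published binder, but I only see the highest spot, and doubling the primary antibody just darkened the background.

My best bet is that too little protein is staying bound to the lipid. More antibody only raising the background suggests the primary isn't limiting, so go back to the original dilution. I'd consider these causes, in order:

1. The blocking or binding conditions may be at fault. Blocking first can weaken the signal, possibly because the blocker covers the lipid head groups before your protein arrives. If you pre-block, try putting the dried membrane straight into fresh blocking buffer already containing the protein. Milk can also mask binding, and Tween can strip lipid and weakly bound protein. For gentler conditions, use 3% fatty-acid-free BSA in TBS, try 1 and 5 µg/mL protein overnight at 4°C, and omit Tween or cut it to 0.01%. Match the published salt and pH.

2. The cardiolipin may be degraded or too sparse. Bovine heart cardiolipin is polyunsaturated and oxidizes readily, so use a fresh stock or the more stable tetraoleoyl form. Check which the paper used, since saturated versions can behave differently. Spot about 50 to 2,000 pmol in 1 µL of chloroform/methanol onto nitrocellulose, dry for an hour in the dark, and use it that day.

3. The protein may be partly inactive or aggregated. Spin a fresh aliquot hard, measure what remains soluble, and compare your construct boundaries and tag position with the published ones.

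4. The His tag may be poorly detected, as anti-His antibodies vary a lot with tag context. If so, switch to another clone or an antibody against the protein itself.

To separate these in one experiment, make three strips with old and fresh cardiolipin, PC as a negative control, and 1, 10 and 100 ng of your protein dotted directly. Run one as usual and two under the gentler conditions, with and without pre-blocking, since skipping it may not help with cardiolipin, nitrocellulose or TBS. Give that pair equal time with protein and image all three together. Faint protein dots mean detection is at fault, better signal on fresh lipid implicates the stock, and improvement on either gentler strip, with PC still blank, points to the conditions. If only the protein dots are strong on all three, suspect the protein or the format.

Some real binders need a bilayer and never blot well. In that case, try flotation or co-sedimentation with PC liposomes containing 20% cardiolipin, alongside PC alone.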